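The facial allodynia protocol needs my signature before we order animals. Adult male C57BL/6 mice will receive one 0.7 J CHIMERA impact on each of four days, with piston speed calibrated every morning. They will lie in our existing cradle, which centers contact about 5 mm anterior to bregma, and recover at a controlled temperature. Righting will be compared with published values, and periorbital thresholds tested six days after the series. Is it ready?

Drifting piston energy is what most people would query, and the morning calibration takes care of it.

I'm less comfortable that we have matched the published dose while inheriting our own geometry. Equal blows at different places needn't load the same tissues, so agreement on one outcome doesn't carry over to every other.

Our cradle should give convincing righting times, because loss of consciousness is similar at the forward site and at bregma. The allodynia is what we stand to lose. It develops after bregma impacts, while thresholds after hits 5 mm forward stay close to sham. Nearness to innervated sutures or a difference in head motion may be responsible, though neither has been tested. We would probably spend the cohort and report a failed replication.

I won't sign yet, since matching energy, impact count and righting doesn't establish a headache phenotype. We'll reset the cradle so that the piston meets the midline over bregma, write down the external landmarks, and verify the position with an inked tip. The energy stays at 0.7 J. A small bregma-versus-sham pilot should show a clear day-six threshold drop before we place the full order.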